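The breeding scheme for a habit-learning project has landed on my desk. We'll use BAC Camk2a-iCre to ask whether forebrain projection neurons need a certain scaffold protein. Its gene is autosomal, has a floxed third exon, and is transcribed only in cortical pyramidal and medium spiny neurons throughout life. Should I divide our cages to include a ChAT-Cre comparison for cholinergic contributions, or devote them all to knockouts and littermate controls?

I'd be attributing behavior to the cells that a driver is famous for, and Cre can leave permanent deletions in less conspicuous ones. This line hits about 80% of striatal cholinergic interneurons. For a gene expressed mainly in those cells, that can mean 80–90% fewer positive striatal nuclei in a surviving population, and a second explanation for any phenotype.

But the interneurons must have some use for the gene before its removal can affect them. Ours isn't transcribed in them at any age. They'll lose an exon and no protein, so a ChAT-Cre cohort would have nothing to test.

I'll take the second option, put the cages into well-sized knockout and littermate groups, and confirm protein loss in cortex and striatum as usual.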